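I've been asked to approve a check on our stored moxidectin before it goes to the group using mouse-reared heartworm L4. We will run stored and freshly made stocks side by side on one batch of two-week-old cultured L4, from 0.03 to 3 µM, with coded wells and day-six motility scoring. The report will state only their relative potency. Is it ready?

Scorer bias is the obvious worry, but the wells are coded. What makes me pause is using artificially reared organisms on behalf of naturally reared ones, since the former often succumb too easily. Wheat that withstands bunt fungus in fields can fail indoors, probably because of prolonged chilling.

Our stunted cultured larvae will indeed be oversensitive, with an IC50 near 0.3 µM against roughly 50–65 µM after host rearing. Anyone transferring doses would need to go two to three logs higher, within solubility.

But I am transferring no dose. Both stocks meet equally sensitive larvae, and a stock that has lost half its drug needs twice the nominal concentration either way. I'll approve the plan as written, fit both curves, and report the ratio of their IC50s with its uncertainty.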